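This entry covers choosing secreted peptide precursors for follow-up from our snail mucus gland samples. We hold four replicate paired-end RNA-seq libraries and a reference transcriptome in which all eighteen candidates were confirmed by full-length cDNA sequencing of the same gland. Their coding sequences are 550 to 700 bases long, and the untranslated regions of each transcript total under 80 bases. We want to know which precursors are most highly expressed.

1. Read the transcript dimensions first. Whole-transcript TPM can exaggerate a peptide gene when a long 3′ UTR collects most of its reads and the coding sequence gets few. Such genes need ranking by coding-sequence depth. Our verified transcripts are roughly nine-tenths coding and have no long UTR, so ordinary TPM is appropriate.

2. Quantify each library against the complete reference with the standard pipeline. Keep the transcripts whole, because removing so little untranslated sequence would gain almost nothing.

3. Let the quantifier apportion shared reads, and report indistinguishable paralogues together, since the reads cannot establish their separate contributions.

4. Take the TPM values as reported. Each is the transcript's count divided by its effective length, scaled so that all transcripts sum to one million. This accounts for length and sequencing depth.

5. Rank by the mean of the four libraries, and check that they agree, so that one unusual dissection does not decide the shortlist.

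6. Label the result as RNA abundance, because translation, processing and stability also influence how much peptide reaches the mucus.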